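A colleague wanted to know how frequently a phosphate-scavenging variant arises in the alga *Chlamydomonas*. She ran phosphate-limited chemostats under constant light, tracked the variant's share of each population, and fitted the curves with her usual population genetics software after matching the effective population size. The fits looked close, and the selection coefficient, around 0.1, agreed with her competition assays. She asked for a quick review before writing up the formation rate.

Neither of her checks tests the rate. Competition assays validate only selection, and a model can match a sweep by adjusting the rate to cover its own timing errors. If her software uses Wright–Fisher dynamics, it omits start-up, overlapping generations and nutrient-dependent growth. At s near 0.1, expect a rate about three- to fivefold too high.

She should simulate the chemostat from inoculation, with nutrient feed and consumption, saturating growth, and Poisson divisions, washouts and mutations. The population should include the ancestor, her variant and competing beneficial mutants. Using known parameters near her estimates, she should generate trajectories, fit them with both models, and record the estimated-to-true rate ratio and interval coverage. She can then report the chemostat fit to her data or divide her original rate by that ratio.

Failing that, she can divide the estimate by four, its lower limit by five and its upper limit by three, labeling the correction approximate. Those factors have thin support and are not established for algae, so her own calibration is preferable.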